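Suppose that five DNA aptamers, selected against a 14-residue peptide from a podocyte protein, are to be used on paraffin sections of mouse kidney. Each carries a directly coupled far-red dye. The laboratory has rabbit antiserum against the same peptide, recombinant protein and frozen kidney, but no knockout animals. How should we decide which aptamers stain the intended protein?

Kidney is notorious for endogenous biotin, but directly labelled probes need no streptavidin, so that worry can go. More important is that the obvious test, blocking with antiserum, would judge one binder by another obtained under different rules. A competitor protects only the sites it covers. Here the rabbit responds to whatever is immunogenic, perhaps just seven or eight residues, while an aptamer may bind the remainder. Demanding blockade could therefore eliminate a good probe.

Staining that survives antiserum does not by itself show off-target binding. Capture the antibodies on protein A beads, and incubate half with 3 µM peptide for an hour and half without. Wash three times, add 1 µM aptamer for an hour, wash again, elute and quantify by real-time PCR. Peptide-dependent enrichment, with a blocked aptamer near background, supports a second epitope. Then stain with 250 nM aptamer premixed with a 50-fold molar excess of recombinant protein. Keep the candidate if its signal falls, an unrelated aptamer's does not, and a pull-down blot confirms the kidney protein.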